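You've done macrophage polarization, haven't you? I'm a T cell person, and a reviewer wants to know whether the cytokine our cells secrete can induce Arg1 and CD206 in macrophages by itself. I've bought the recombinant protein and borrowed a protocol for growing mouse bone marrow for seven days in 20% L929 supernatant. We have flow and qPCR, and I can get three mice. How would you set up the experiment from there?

I haven't worked at a bench, but I'd compare your cytokine with vehicle and an IL4 positive control, keeping the three mice separate as biological replicates.

On day seven, lift the cells with cold PBS/EDTA and check that about 90% or more express CD11b and F4/80. Replate 500,000 per well in 12-well plates, using untreated plastic for flow. Rest overnight in 10 ng/ml recombinant M-CSF without L929 supernatant, whose undefined factors complicate "by itself". M-CSF could also amplify your cytokine's effect while leaving vehicle wells looking clean, so wash the next morning and stimulate both with and without it.

Give each mouse's cells vehicle, 20 ng/ml IL4, or your cytokine at 1, 10 and 100 ng/ml. Endotoxin can induce Arg1, so use low-endotoxin protein and include a neutralizing antibody or boiled cytokine control. Adding 1 ng/ml IL4 with and without your cytokine will show whether it only enhances polarization.

Collect RNA at 24 hours for Arg1, Mrc1 (CD206), Retnla and Chil3, normalized to Hprt. At 48 hours, stain for viability, block Fc receptors and stain CD11b and F4/80, then fix and permeabilize for Arg1 and CD206. Macrophages are much more autofluorescent than T cells, so include fluorescence-minus-one controls. Report CD206 median intensity, since resting cells already express it.

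Plot each mouse and analyze delta Ct values paired by mouse. If cells without M-CSF lose viability or their IL4 response, shorten the assay or report the effect as measured in M-CSF. If only IL4 works, confirm your protein's activity on a known responder before reporting a negative.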